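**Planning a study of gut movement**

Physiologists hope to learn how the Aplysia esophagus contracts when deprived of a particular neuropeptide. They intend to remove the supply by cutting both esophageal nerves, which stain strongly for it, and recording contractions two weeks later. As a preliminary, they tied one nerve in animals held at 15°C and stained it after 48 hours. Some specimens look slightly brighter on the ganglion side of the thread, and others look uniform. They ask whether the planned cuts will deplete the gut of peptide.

An axon separated from its cell body can retain peptide staining for days before it fades. That delayed loss, probably caused by degeneration, reveals which end supplies the nerve. The quick accumulation predicted from transport rates may be missing altogether, and differences at 48 hours are too erratic to justify a depletion experiment.

The group should tie one nerve tightly in fresh animals and wait a full three days before fixation. Each segment must then be compared along its length with the intact partner nerve, because a contrast across the thread could mean either gain or loss.

If the gut segment has faded, the axons are mostly central in origin, and cutting should remove their contribution. Depletion should still be verified by staining the gut. If the ganglion segment has faded, the cell bodies are mostly peripheral. Cutting would then leave the source in place, and normal contractions would say nothing about the peptide's function.

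Support for this interval is narrow. If neither segment changes, extend the wait before committing to the surgery.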